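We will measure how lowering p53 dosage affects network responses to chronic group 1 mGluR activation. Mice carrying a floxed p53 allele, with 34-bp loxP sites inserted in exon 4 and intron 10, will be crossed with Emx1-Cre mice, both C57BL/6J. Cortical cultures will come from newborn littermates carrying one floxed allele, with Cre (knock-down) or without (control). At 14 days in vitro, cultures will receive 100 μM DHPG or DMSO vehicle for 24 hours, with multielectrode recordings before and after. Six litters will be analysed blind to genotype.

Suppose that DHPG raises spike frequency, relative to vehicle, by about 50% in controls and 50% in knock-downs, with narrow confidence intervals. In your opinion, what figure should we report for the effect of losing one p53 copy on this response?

A conditional allele must work normally until Cre removes the sequence between its loxP sites, which is why those sites usually sit in introns. Here one lies in exon 4, a coding exon of p53. Could it disrupt the gene without Cre? An insertion of 34 bases is not a multiple of three, so it shifts the reading frame and truncates the protein before most of the DNA-binding domain. As described, the allele is already effectively null.

Both groups therefore have one working copy of p53, and Cre merely deletes part of an already broken one. Matching 50% responses are what we would expect whether or not dosage matters, and narrow intervals cannot supply the missing two-copy control.

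Check the allele's map or sequence, in case “exon 4” is a recording error. If it is correct, compare wild-type and heterozygous littermates, or use an allele with both sites in introns.

You should report no figure for losing one copy, including zero. These data show only that DHPG raises firing by about 50% in cultures with one functional copy.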